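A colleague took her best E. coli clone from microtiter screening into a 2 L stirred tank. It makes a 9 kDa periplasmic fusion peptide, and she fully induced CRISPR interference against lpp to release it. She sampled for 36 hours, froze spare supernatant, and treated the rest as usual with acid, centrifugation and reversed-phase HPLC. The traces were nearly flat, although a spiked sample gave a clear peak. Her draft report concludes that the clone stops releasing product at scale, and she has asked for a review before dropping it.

The conclusion is premature, because this preparation can miss nearly all the extracellular peptide. Strong Lpp depletion causes shedding of outer membrane vesicles, which probably shield product from acid extraction. Her spike was never inside a vesicle and cannot test its release. The microtiter assay offers no guarantee either, possibly because extra magnesium and calcium in reactor medium stabilize vesicles.

She should return to the spare supernatant from every time point, provided that only the cells were removed. Acid precipitation, filtration or ultracentrifugation may already have taken the vesicles out. She should heat it in SDS sample buffer and run several dilutions on a 10–20% Tricine gel. Every gel needs a purified peptide dilution series, and a preinduction sample will reveal comigrating host proteins.

After Coomassie staining, she should measure the intact band, excluding fragments and any lanes outside the standards' linear range. Micrograms in the band divided by microliters of original supernatant loaded gives g/L. Multiplying by the broth's liquid volume fraction gives titer per liter of broth.

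Next she should compare HPLC and gel on identical early, middle and late samples. HPLC is acceptable only if they agree within replicate error throughout. If a clear band accompanies a flat trace, she should report the gel estimate, confirming any doubtful identity by immunoblot or mass spectrometry. The comparison needs repeating after changes in medium, scale or knockdown strength, and for any substitute extraction, including urea.

To investigate a mismatch, she can blot supernatant for OmpA against a control without knockdown and estimate lysis from extracellular DNA. Elevated OmpA with little lysis suggests vesicles, which electron microscopy can confirm.

Her report should acknowledge that enclosure is inferred from limited evidence, that densitometry is less precise than HPLC, and that purification may recover less than the gel shows. She should keep the clone meanwhile.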